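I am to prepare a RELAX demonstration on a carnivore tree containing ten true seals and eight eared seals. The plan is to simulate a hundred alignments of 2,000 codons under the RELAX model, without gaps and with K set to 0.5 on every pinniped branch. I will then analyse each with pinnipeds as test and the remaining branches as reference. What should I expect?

Two families will be feeding one estimate, and a combined estimate can misrepresent parts that respond differently. With real genes, one seal family can push the shared K significantly above 1 while the other is relaxed, which is why families are tested individually.

For that to happen systematically, though, they have to be under different selection. Here the same exponent generates every test branch, so the assumption of a shared K is true by construction. Any difference between families is sampling noise, and combining them simply supplies more information about one value.

I expect estimates scattered around 0.5, with power depending on branch lengths and the reference dN/dS values. I'll run one whole-clade test per alignment, plot the hundred estimates, and report the fraction showing significant relaxation.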